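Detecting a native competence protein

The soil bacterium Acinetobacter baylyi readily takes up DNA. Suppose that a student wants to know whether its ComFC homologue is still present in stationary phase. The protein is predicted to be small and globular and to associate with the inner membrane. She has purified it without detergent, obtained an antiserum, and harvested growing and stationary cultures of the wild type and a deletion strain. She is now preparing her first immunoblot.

Run every extract both unheated and boiled on the first gel. Routine boiling can abolish a faint band from a membrane-associated protein, and neither a globular fold nor good solubility guarantees protection. Because a heat-tolerant loading control still looks normal, the loss is easily mistaken for lack of expression.

Break the cells by sonication on ice with protease inhibitors, as unheated samples get no help from heat with lysis or protease inactivation. After adding reducing Laemmli buffer, hold one portion at room temperature for 10–15 minutes and another at 95 °C for 5 minutes. These are conventional starting conditions. Load equal quantities without delay, beside purified protein prepared in both ways.

Identify the target by its absence from the deletion strain, because incomplete unfolding can alter mobility. Then compare growth phases using the treatment with the stronger specific signal, retaining boiling if the two are equal. Where only one condition is possible for a ComFC homologue, choose the unheated one.

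This precaution rests on limited evidence, and aggregation is only a plausible explanation. Each homologue therefore needs its own comparison.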